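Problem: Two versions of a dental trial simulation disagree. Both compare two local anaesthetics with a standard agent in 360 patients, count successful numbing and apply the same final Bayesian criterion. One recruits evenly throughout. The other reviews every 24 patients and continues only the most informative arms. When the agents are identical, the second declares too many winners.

Such excess wins probably arise when dropping by expected loss closes an arm on a chance high, or control on a chance low, preserving that estimate until the end. This cause is unverified, but a fixed total is no protection.

Make sure the evenly recruited version has type I error to spare. Then, with dropping active and 360 patients throughout, lengthen the opening stage by 24 at a time until null simulations meet your familywise target. Recheck power. Tune any early stopping threshold only afterwards, and confirm the finished design on independent runs.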